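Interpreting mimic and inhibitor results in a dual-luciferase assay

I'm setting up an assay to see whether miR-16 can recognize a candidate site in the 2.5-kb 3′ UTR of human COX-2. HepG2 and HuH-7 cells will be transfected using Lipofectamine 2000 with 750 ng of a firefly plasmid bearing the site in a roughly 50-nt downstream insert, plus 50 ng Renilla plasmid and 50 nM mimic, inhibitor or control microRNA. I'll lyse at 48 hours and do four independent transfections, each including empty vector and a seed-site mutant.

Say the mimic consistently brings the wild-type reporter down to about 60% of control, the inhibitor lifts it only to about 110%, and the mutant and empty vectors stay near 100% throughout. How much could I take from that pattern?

Start with what else your reagents could do. Lipofectamine and plasmid DNA stress cells, small RNAs compete for lipid and Argonaute, and a mimic could affect either luciferase or its promoter. Lysis and substrate handling also affect light output. To explain your result, though, one of these would have to remove 40% of the wild-type signal while sparing a construct differing by a few seed bases. Your flat mutant and empty vectors make that very unlikely.

The weak inhibitor response might look contradictory, but the two reagents ask different questions. The mimic supplies excess miR-16, whereas the inhibitor can only release existing repression. Your 750 ng of plasmid may produce enough transcript to dilute that repression, and relatives such as miR-15 share the seed and may escape inhibition. A rise to 110% corresponds to relieving only about 9% repression, which is entirely compatible with a real site. It cannot distinguish low endogenous activity from incomplete inhibition.

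The insert itself also changes things, because 50 nucleotides lack the folding and bound proteins of the full, AU-rich COX-2 UTR. That context could appreciably strengthen or weaken repression of the native message. It does not alter whether miR-16 can recognize this sequence, which is the question you set.

I would take the pattern as good evidence that miR-16 recognizes the candidate site in a seed-dependent manner and represses the reporter by about 40% at this dose. The inhibitor result points in the expected direction, but offers only modest support for endogenous regulation, and only if 10% exceeds the scatter between transfections. If you later want to claim regulation of COX-2 itself, use wild-type and mutant full-length UTRs and measure endogenous mRNA and protein.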